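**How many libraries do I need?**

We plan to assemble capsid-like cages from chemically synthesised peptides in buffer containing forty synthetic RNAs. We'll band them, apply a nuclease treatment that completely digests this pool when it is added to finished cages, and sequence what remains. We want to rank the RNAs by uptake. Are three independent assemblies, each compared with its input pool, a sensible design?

**Best answer**

You are judging contents by what turns up in a band, which overstates uptake whenever something else can bring the same material through the purification. With shells isolated from cells, that is a real problem. Cellular RNA can reach the same density and resist digestion without any capsid, so it passes for cargo.

That requires cellular material, however, and your peptides and RNAs have never been near a cell. Your digestion also deals with RNA that is free or stuck to the outside. A mock cell preparation would represent nothing in your tube.

Go ahead with six libraries, three from cages and three from inputs. Analyse them as pairs, and rank the RNAs by enrichment over input.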